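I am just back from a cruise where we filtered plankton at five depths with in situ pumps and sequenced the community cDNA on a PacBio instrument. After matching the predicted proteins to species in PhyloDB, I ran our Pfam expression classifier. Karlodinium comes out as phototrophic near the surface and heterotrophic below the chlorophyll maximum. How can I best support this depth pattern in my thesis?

Most people would first vary the identity cutoff and subsample the reads. Both tests keep the same reference, whose gaps masquerade as unexpressed genes even with long reads, so a false switch can pass them. Rebuild the Karlodinium bins using a second database that covers it, preferably from different source transcriptomes, and change nothing else. Compare calls depth by depth, then compare each bin's summed photosynthesis and carbon fixation expression with its digestive pathways. Present a predicted transition only if both databases show it and the pathways fit. Otherwise, it remains unresolved.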